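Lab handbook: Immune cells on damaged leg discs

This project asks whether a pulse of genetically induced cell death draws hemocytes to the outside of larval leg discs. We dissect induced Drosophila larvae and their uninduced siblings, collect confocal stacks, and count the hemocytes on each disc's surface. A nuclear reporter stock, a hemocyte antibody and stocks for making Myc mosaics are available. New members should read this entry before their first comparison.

Your washes decide which cells you count. This procedure comes mainly from Myc-driven competition, where labs have had mixed results, so treat step 4 as a test of whether it suits damaged discs.

1. Use the nuclear reporter, because antibody staining adds many washes. If you need the antibody, tally every wash and agitated incubation after fixation, and check the whole protocol against the reporter.

2. Prepare damaged discs, undamaged discs and Myc mosaics. A known recruiting condition lets you distinguish absent recruitment from stripped cells.

3. Fix for 30 minutes at room temperature in 4% paraformaldehyde. Keep to this time, since shorter fixation has not been excluded as a cause of cell loss.

4. Titrate the washing. Give 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation, since soaking alone may leave loose cells behind. Mount each group after zero, one, two, three, four and five washes, and after any full staining protocol. Plot the individual counts against wash number.

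5. Select the point where undamaged discs consistently carry few cells and the positive control keeps clearly more. Expect three or four washes. Do not skip washing because controls lose more cells. Bystanders stick loosely to any disc in widely varying numbers, and removing them is what exposes recruitment.

6. Apply that protocol unchanged to new larvae, so that the samples used to choose it do not also supply the answer.

7. Compare negative results with your plot. High, scattered controls suggest insufficient washing, whereas a bare positive control suggests excessive force or too many washes.

8. Measure hemocyte nuclear areas, including on unwashed discs. Larger areas suggest flattening and give evidence independent of detachment, although they do not measure adhesion directly.

9. Report wash-resistant hemocytes per disc with wash number, length and agitation. This number does not represent every contact in the living larva.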